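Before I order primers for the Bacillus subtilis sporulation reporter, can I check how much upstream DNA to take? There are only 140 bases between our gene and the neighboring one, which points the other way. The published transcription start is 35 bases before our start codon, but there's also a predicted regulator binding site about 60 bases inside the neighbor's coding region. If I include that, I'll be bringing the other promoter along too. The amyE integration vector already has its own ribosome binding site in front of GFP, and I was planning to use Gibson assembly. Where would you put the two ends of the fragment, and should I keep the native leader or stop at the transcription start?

I'd put the upstream end about 100 bases inside the neighbor's coding region, leaving 20 to 30 bases beyond the far edge of the predicted site, and the downstream end about five bases past your transcription start. That gives roughly 210 bases and preserves the sequence around initiation.

Leave out the rest of the leader, since the vector supplies a ribosome binding site and you want to report transcription. The exception is if a regulator might bind just downstream of the start, in which case extend to just before the native ribosome binding site. If you suspect translational control, make a second construct with the whole leader replacing the vector's.

Bringing the divergent promoter along is fine. It points away from GFP, and in a gap that short you could hardly remove it without risking your own promoter. Add an in-frame stop codon for the neighbor's truncated reading frame in your upstream primer. For one extra primer, you can also make a version ending at the neighbor's start codon to test whether the region containing the predicted site matters.

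Use 25 to 30 base Gibson overlaps and about a fivefold molar excess of insert, as short fragments assemble less efficiently. Confirm integration by loss of the starch halo and PCR, and integrate the empty vector too, because sporulating cells autofluoresce.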